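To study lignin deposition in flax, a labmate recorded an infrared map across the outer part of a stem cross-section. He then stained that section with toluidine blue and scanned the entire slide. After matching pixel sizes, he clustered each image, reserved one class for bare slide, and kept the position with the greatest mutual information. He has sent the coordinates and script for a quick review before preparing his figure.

The scoring needs to change before these coordinates are used. Reserving a class for bare slide does not tell mutual information (MI) that this class should match itself. Fibers lying over nothing can raise the score just as fibers lying over fibers do. The stem's rim and any central cavity offer many partly empty windows that could beat the true site.

First check both background masks. The infrared mask should come from integrated absorbance before scatter correction, which would disguise empty pixels. The stain mask should capture near-white pixels once the slide color has been subtracted in optical density.

Then keep the clusters and rank positions by restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b). Take m as the fraction of pixels where the masks disagree and b as the fraction where both indicate background. Set α to 0.25, keep one log base, and skip the last term if b is zero. Mask disagreement now costs a little, while plant tissue clusters can still correspond freely.

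Support for this score comes from colon, lung and bladder, so verify it on stems. Look for a small m, aligned fiber bundles, and a stable location across cluster counts and α values of 0.2 to 0.4.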